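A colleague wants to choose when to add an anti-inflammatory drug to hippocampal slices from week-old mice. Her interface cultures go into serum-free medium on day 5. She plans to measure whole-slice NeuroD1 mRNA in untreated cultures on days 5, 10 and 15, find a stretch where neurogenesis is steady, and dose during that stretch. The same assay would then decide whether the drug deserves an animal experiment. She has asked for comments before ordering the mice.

**Review.** The assay needs changing before it guides either decision. Whole-slice NeuroD1 remains nearly constant in untreated cultures of this kind, while about nine-tenths of granule cell production disappears in the first week. She would see an apparently stable system and dose after much of the loss had occurred. The cause of the flat signal remains an open question.

I recommend this sequence.

1. Harvest freshly cut slices as day 0. Much of the transcript decline takes place within three days, ahead of her first planned sample.
2. Sample untreated cultures around days 3, 7 and 15, using replicate pools of four to six slices throughout.
3. Measure doublecortin (DCX), with Hes5 if desired. Normalize to ribosomal protein S12 and express the values relative to day 0.
4. Expect about half the baseline at day 3 and a quarter later. Use this only for direction, because production falls further.
5. Include fresh tissue of matching ages before attributing the decline to culture, as some may be normal development.
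6. Judge the drug by cell counts. Give treated and control slices 10 μM BrdU for 48 hours, culture for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area.

Is switching to DCX sure to work? For showing the decline in her untreated cultures, it is dependable. For judging the drug, no. Indomethacin lowers DCX yet slows the loss of POMC-eGFP, a reporter of immature granule cells, and which readout is right is unresolved. Hes5 is no safe substitute, since it appears unchanged when ciliary neurotrophic factor lowers both. A different medium, age or reference gene would also need its own check against counts.

She should plan the dosing around an early decline, and proceed to animals only on the strength of newborn cell counts.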